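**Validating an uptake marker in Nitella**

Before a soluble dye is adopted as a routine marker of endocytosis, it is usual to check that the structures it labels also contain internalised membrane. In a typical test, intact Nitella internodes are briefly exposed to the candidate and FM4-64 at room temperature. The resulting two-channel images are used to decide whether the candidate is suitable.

A quick verdict could reject a good marker. Walls can retain dyes according to size and charge, so genuine endosomes may form before both labels are available. Instead, apply the pair together on ice, allowing penetration while internalisation is suspended. Start with 45 minutes, wash cold, and allow about 40 minutes at room temperature. Then calculate the proportion of candidate-positive puncta containing FM4-64. This timing rests on limited evidence from Chara, so confirm that Nitella recovers from chilling and increase the loading period until the proportion stops rising.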